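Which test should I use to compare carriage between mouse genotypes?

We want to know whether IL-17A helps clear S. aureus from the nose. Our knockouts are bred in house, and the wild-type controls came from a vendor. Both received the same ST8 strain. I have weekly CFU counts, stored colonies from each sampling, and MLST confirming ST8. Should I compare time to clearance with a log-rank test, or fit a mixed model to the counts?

Best answer: Either analysis assumes that you counted the strain you gave, so establish that first. Vendor mice sometimes already harbor S. aureus, even ST8, and may yield only that resident after inoculation. A mouse in which your strain never settled would then look persistently colonized. Since source and genotype coincide in your design, this could create or hide a genotype effect.

1. Compare spa sequences from several colonies per mouse and time point with your stock. Treat different types as other strains.
2. Verify matches by whole-genome comparison, since carriage before dosing is unknown.
3. Recalculate each burden as total CFU multiplied by the fraction of typed colonies that match.
4. Model those burdens, and analyze clearance only where the inoculum was confirmed to have established.

How often residents share an inoculum's sequence type is unknown, but mismatches clustered by cage or delivery would suggest prior carriage. For the repeat, use littermates if possible, culture noses and feces from your colony and every shipment beforehand, and set carrier cages aside.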